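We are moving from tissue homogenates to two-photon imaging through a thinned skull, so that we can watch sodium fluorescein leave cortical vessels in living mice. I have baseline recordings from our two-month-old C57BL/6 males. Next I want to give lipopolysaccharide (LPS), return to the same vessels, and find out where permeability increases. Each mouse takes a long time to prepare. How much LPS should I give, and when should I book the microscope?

Book it for the third evening, and dose on each of the two evenings before. With the mice on a 12-hour light/dark cycle, inject O55:B5 LPS at 2 mg/kg intraperitoneally an hour into darkness, under red light. Repeat that amount 24 hours later, and image 24 hours after that. Watch weights and humane endpoints the whole time.

It is tempting to inject once and increase the dose until you see dye escape. Changing instruments does not change the biology, though. A lone 3 mg/kg dose may leave little to see, while 5 mg/kg can kill mice and cost you their paired recordings. Repeating 2 mg/kg offers a better chance of steady leak with nearly every animal surviving.

Measure fluorescence outside vessels relative to that inside, at a fixed time after fluorescein injection. Do not judge leak by the usual 70 kDa dextran, which should stay in the vessels.

Findings vary across labs, and skull preparation can itself cause inflammation. Check survival and leak in a few prepared mice against vehicle controls imaged at the same hour.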